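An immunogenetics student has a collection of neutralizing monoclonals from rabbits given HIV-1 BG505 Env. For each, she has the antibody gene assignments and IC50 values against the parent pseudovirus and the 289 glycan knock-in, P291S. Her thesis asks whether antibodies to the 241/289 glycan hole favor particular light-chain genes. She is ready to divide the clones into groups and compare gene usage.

An IC50 rises when a mutation interferes with an antibody, whether the change lies within its footprint or beside it. P291S adds a bulky glycan and removes a proline, and one or the other also hinders antibodies to nearby C3/V4.

**Question 1. Can she define her hole group by P291S escape?**

No, she cannot, even where escape is complete. The group could combine two specificities, diluting a real gene preference or crediting the hole with one that belongs to C3/V4. Evidence on how often this happens is thin, so she must examine her own clones.

**Question 2. What should she measure before grouping them?**

She needs parallel curves for the parent, each single knock-in (S241N, P291S and T465N), each glycan deletion (339, 363 and 392), and variants at 357–360 and 396. Established hole antibodies should withstand most C3/V4 changes, while a broadly neutralizing control checks overall sensitivity. She then computes 100 × parent IC50 / mutant IC50. A score beneath 50% indicates impairment, unless nearly twofold scatter requires a lower cutoff.

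**Question 3. Which clones enter the gene comparison as hole antibodies?**

Candidates are those impaired by S241N and mostly indifferent to C3/V4 changes. She should match their negative-stain Fab–trimer reconstructions to references, because the 241 glycan can also obstruct fusion-peptide antibodies.

Clones impaired at 357–360 or 396 go into a C3-region group. Those that also require glycans 339/392 and tolerate S241N resemble guinea pig C3/V4 antibodies, despite any P291S escape. Those impaired by T465N while largely tolerating the other knock-ins are provisionally C3/465, since T465N affects other epitopes too and its ability to exclude C3/V4 is unknown.

Clones sensitive only to P291S remain unassigned, and those sensitive to both S241N and C3/V4 changes need a footprint first. She should count genes only after these groups are settled.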